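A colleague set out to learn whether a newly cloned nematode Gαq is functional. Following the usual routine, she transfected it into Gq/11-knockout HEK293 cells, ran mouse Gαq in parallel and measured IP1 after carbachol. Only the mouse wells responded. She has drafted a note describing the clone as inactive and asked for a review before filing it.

Most people would next try the chaperone RIC-8A, then try extra M3 receptor instead, and give up if both failed. That would not justify her conclusion either, because a nematode Gαq can need the two simultaneously even though mouse Gαq needs neither. She should cotransfect Gαq, RIC-8A and M3 at 3, 2 and 0.6 µg per 10 cm dish, adding 2.4 µg empty vector. Success varies across laboratories, so she should confirm it beside the single additions and unsupplemented Gαq, requiring a repeatable, dose-dependent rise over matched transfections lacking Gαq.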